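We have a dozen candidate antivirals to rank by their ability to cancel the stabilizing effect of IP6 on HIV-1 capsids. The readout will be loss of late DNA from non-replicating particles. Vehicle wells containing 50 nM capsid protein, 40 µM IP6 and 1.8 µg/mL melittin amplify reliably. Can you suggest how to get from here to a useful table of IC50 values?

First establish that losing IP6 lowers your signal. At this capsid concentration, melittin under approximately 2.5 µg/mL may leave cores membrane-protected and productive without IP6, making true antagonists look inactive. Support for this is only qualitative, so check directly. Compare vehicle wells containing and lacking IP6 at 10 µg/mL melittin, plus 1, 2.5, 5 and 20. Calculate their late-copy ratio at every dose, and adopt one on the high plateau that preserves strong supplemented synthesis. Only then fit compound dilution curves, keeping IP6-free wells on each plate as your reference.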